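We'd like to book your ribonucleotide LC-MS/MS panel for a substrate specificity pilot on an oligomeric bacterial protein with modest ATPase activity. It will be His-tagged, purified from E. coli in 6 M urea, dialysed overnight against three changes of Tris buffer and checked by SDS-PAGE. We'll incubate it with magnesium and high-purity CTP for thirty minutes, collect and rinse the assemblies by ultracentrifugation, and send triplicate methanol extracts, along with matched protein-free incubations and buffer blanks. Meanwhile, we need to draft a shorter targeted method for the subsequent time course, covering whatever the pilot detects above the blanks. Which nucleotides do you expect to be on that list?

CTP and CDP are the obvious candidates. An ATPase with loose specificity could bind CTP and retain some product, although rinsing will remove weakly held nucleotide. High-purity substrate makes contamination from the bottle a small concern, and your protein-free incubations account for spontaneous hydrolysis and carryover on the tube.

Neither blank contains protein, though, so anything that arrives with the protein will also score above background. An ATPase made in E. coli has been sitting in millimolar ATP, which makes bound ADP the likeliest passenger. Would your purification remove it? Complete unfolding followed by column washing should, and dialysis will clear free nucleotide. However, 6 M urea does not necessarily unfold a stable oligomer, and nucleotide buried between subunits can exchange very slowly. SDS-PAGE would reveal neither surviving assemblies nor their ligands.

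You then pellet those assemblies, concentrating whatever they hold, and release it with methanol into a very sensitive assay. Even one percent occupancy in a nanomole of protein gives ten picomoles, which should be readily detectable. Added CTP might displace some, but I would not count on a possibly poor substrate doing so completely in thirty minutes. Co-purifying RNA worries me less, since it would have to be degraded to appear as mononucleotides.

My expectation is therefore CDP and CTP, plus ADP, with perhaps smaller amounts of AMP, ATP and CMP. I think detectable adenine nucleotide is somewhat more likely than not despite the urea, and ADP could rival the cytidine signals if CTP binds poorly. Draft the method around the mono-, di- and triphosphates of both cytidine and adenosine. Please also add protein incubated without CTP to the pilot, processed identically, so we can tell what came with the preparation before trimming that list.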